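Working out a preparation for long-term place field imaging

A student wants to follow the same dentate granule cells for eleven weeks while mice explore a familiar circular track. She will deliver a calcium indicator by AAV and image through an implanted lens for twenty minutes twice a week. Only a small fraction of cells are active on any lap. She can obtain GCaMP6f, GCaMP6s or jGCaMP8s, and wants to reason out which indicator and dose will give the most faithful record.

Every fluorescence transient comes from a protein binding calcium inside the cell, so the reporter can alter the activity it reports. The choice follows from this.

First, strong GCaMP6s expression makes granule cells more excitable, possibly by buffering calcium. Since these cells gate excitation entering the hippocampus, expression in them alone can cause generalized seizures. The same danger applies to jGCaMP8s, but comparably delivered GCaMP6f almost never has this effect.

Second, the two possible costs are unequal. Lower sensitivity loses small events, whereas epilepsy changes the circuit and harms the mouse. Maximizing detected events is therefore the wrong goal, and she should start with GCaMP6f.

Third, risk depends on dose. Slow indicators are hazardous at around 200 nL of 10^13 vg/mL, and no promoter can be assumed safe. She should pilot dilutions and take the lowest usable one, especially if a slow indicator proves necessary. Diluting GCaMP6s about fiftyfold greatly reduces risk, but the signal may or may not suffice.

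Fourth, seizures concentrate in weeks 6–8 and then largely subside, and implants may bring them forward. Her pilot must therefore include the lens and span all eleven weeks.

Fifth, intermittent seizures can escape twenty-minute movies. Pilot mice and GFP controls need 24–48 hours of EEG, EMG and video weekly. She should compute 19–23 Hz EEG power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and confirm each by eye. She should also screen population fluorescence for very large events with a slow build-up, rapid rise, long plateau and decline.

Finally, rising excitability can resemble an effect of experience. She should compare with untrained mice at equal times after injection, and report and analyze affected animals separately.

These conclusions rest on limited evidence, and some transgenic GCaMP6f lines show epileptiform activity, so the pilot is needed whichever indicator she uses.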